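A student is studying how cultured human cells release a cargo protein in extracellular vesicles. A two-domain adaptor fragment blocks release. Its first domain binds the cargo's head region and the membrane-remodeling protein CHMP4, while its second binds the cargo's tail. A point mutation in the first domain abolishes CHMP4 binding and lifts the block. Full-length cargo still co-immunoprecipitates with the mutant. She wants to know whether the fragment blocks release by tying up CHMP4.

**What does the cargo band establish?**

It establishes that some association survives. The tail could keep the cargo attached even if the mutation had also abolished head binding, so the band does not show that the defect is confined to CHMP4.

**Which experiment should she do next?**

She should precipitate full-length, tailless and headless cargo with the unmutated and mutated fragments from her release assay, confirming expression of each. Tailless cargo is the most revealing, because its recovery depends on the head contact. The unmutated fragment must recover it for the comparison to count. Testing the first domain alone would not settle the matter, as the mutation may act differently there.

**Suppose only the unmutated fragment recovers tailless cargo. What may she conclude?**

The mutation has removed detectable head binding as well as CHMP4 binding. Restored release could reflect either loss or both, so she cannot assign it to CHMP4 alone. To help separate them, she could look for a shorter fragment that binds the head without binding CHMP4 and test whether it inhibits.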